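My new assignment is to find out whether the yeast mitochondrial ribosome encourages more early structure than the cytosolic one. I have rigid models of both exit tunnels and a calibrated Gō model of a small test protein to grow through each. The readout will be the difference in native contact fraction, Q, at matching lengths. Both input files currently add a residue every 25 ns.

Identical timing looks fair, yet chains may diffuse along these tunnels at different speeds. Where transport lags behind growth, residues could accumulate and gain contacts, which I would mistake for biology. Geometry probably shifts that threshold, though the evidence is slight. For each tunnel separately, I'll compare 25 with 250 ns, averaging Q at each length over about 40 independent runs. Wherever the profiles differ beyond their uncertainties, I'll go another tenfold slower. Only at an interval that passes in both tunnels will I subtract one curve from the other.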